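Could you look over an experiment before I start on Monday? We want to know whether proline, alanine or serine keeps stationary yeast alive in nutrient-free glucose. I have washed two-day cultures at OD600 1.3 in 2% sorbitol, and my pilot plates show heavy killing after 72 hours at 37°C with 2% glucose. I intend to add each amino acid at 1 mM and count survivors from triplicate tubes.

The most valuable change is to lower the glucose. Expect about 10 mM to kill as thoroughly as your 110 mM while being far easier to counteract. Concentrated proline can give three or more logs of protection that you would miss entirely at 2%.

1. Keep your culture conditions and test 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. My estimate rests on one genetic background, so trust your own curve.
2. Take the first dose on the killing plateau, verifying that counts exceed the detection limit. Make this your main condition, with 110 mM as the tougher comparison.
3. Cross both doses, and a no-glucose control, with each amino acid at 0, 1, 10 and 110 mM. Using only 1 mM could miss weak protectors.
4. Divide final by starting counts to get survival. Compare log10(supplemented survival / unsupplemented survival) across glucose doses, with confidence intervals.
5. Verify that the low-dose tubes still contain glucose, and check hits with one-hour reactive oxygen and propidium iodide stains.

Describe anything that works only with less sugar as a dose-dependent protector.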